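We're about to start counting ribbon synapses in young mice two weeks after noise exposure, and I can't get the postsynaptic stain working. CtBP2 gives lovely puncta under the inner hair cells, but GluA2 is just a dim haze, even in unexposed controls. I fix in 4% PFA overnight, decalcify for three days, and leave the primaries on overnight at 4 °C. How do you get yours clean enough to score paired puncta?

Overnight fixation is the likeliest problem, as it masks GluA2 while sparing CtBP2. Perfuse 4% PFA through the round and oval windows, fix for 30 to 60 minutes, and decalcify in EDTA only until soft, usually one to two days.

Block in 5% horse serum with 0.3 to 1% Triton, then incubate primaries overnight at 37 °C in a sealed tube. Use mouse IgG2a anti-GluA2 (clone 6C4) at about 1:1000 and IgG1 anti-CtBP2 at 1:200, with isotype-specific secondaries applied twice for an hour at 37 °C.

Compare short and overnight fixation in one control mouse's two ears first. If both stay hazy, try fresh antibody or switch to Homer1. For tissue already fixed, citrate retrieval is worth trying on a spare piece.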